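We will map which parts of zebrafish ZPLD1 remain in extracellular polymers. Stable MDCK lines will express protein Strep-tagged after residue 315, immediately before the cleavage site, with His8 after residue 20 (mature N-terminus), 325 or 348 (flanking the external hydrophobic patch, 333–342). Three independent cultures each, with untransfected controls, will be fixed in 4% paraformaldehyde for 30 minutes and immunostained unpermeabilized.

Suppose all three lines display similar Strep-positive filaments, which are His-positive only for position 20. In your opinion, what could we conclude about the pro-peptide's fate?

A wrong conclusion here would most plausibly arise if the pro-peptide stayed in the filaments but its tags went undetected, which untransfected controls could not reveal. Burial or fixation would, however, have to silence two His8 tags 23 residues apart, on opposite sides of the hydrophobic patch, while sparing the nearby Strep tag. Position 20 also shows that His staining works on fixed filaments. Provided the antibody recognises internal His tags, complete masking at both sites is unlikely. Staining the intracellular precursor in permeabilized cells would confirm that recognition.

The insertions might instead disturb cleavage or assembly, since they lie near elements controlling both. In ZP-domain proteins, a serious disturbance should cause intracellular retention or absent or abnormal polymers. Similar Strep-positive filaments in all three lines argue directly against an effect large enough to matter.

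The reasonable conclusion is that the polymers contain mature ZPLD1, from its N-terminus to around residue 315, and that the C-terminal pro-peptide, including the external hydrophobic patch, is not detectably incorporated. Retention of the tag at 315 with loss of the one at 325 fits cleavage at the predicted site, followed by separation of the patch before or during assembly. The staining does not establish the exact bond cut, or whether the pro-peptide then remains in the membrane, is shed or is degraded. Anti-His blots of lysates and medium would help to trace it.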